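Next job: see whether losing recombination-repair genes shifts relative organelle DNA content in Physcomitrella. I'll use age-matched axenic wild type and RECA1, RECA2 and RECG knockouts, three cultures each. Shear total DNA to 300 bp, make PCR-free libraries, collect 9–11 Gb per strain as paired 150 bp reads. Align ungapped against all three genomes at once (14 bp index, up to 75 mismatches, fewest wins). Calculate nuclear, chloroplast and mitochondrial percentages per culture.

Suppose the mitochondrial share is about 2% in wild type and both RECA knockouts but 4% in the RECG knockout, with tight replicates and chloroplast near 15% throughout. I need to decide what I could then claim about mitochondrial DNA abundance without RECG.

I could claim that the RECG knockout has about twice as much mitochondrial DNA relative to nuclear DNA as wild type under these conditions, with no comparable shift in either RECA knockout.

Percentages share a denominator, so one can rise because another falls. Here the nuclear share is about 83% in wild type and 81% without RECG. The mitochondrial-to-nuclear ratio therefore goes from 2/83 to 4/81, or about 0.024 to 0.049. The chloroplast-to-nuclear ratio barely moves, from 0.181 to 0.185. Mitochondrial DNA doubles against both other genomes, so the change is specific to it.

Allowing 75 mismatches in a 150-base read sounds loose enough to misassign reads, but that is only a ceiling. All three genomes compete and the fewest mismatches wins, so a typical read goes to its true source with few or none. Reads spanning indels or rearrangement junctions may align poorly without gaps, but they should be a small minority, and losing them would not create a mitochondrial excess. Organelle-derived sequences in the nucleus are shared by all the strains, and axenic cultures supply essentially no foreign reads to force onto the reference. None of this could plausibly move an extra 2% of all reads in one genotype.

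Sampling is ample: 2% of roughly 10 Gb is 200 Mb, or over a million mitochondrial reads per strain. PCR-free libraries limit amplification bias, age matching removes culture age as an explanation, and the tight triplicates put the difference well beyond variation between cultures.

The measurement is relative abundance averaged over the mitochondrial genome, so I will plot the ratio for each culture and word the result accordingly: "The RECG knockout contained approximately twofold more mitochondrial DNA relative to nuclear DNA, while relative chloroplast DNA content was essentially unchanged."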